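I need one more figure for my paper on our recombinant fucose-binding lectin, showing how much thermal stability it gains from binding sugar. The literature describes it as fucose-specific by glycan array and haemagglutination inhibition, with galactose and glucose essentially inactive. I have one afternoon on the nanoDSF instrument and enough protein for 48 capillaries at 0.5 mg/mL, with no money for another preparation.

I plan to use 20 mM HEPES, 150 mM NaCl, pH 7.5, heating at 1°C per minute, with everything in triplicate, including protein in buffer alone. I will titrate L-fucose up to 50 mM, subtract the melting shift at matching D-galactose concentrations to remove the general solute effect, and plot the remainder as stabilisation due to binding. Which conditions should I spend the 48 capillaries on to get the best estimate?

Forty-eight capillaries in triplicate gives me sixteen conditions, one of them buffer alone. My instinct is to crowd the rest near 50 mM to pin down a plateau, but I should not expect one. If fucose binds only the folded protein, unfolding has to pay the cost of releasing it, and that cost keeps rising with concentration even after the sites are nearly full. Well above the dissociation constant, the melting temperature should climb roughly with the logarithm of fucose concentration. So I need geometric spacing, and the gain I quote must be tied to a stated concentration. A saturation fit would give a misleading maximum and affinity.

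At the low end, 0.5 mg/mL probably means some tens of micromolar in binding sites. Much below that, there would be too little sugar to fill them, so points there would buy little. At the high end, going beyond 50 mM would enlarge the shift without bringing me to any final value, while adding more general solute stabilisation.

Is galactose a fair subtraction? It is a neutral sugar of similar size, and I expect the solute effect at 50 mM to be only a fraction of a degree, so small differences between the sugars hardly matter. Binding would matter much more, so could both published assays have missed it? An array presents sugars tethered through the anomeric carbon, and haemagglutination inhibition reports only on sites that hold the red cells. A separate pocket that accepts only free sugar would escape both. I do not know that this lectin has one, but a millimolar site would be almost full at 50 mM, and I would be subtracting real stabilisation. Glucose carries the same risk, so I need less similar compounds beside it.

I will run buffer alone, fucose at 0.2, 0.6, 2, 6, 17 and 50 mM, and galactose, glucose and sorbitol each at 2, 17 and 50 mM. In triplicate, that makes 48. Before subtracting anything, I will plot every series against buffer. A solute effect should be small and roughly linear, whereas a larger, curving shift suggests binding. Only controls showing the first pattern will go into the correction. If none does, I will report the fucose shift against buffer and call it uncorrected.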